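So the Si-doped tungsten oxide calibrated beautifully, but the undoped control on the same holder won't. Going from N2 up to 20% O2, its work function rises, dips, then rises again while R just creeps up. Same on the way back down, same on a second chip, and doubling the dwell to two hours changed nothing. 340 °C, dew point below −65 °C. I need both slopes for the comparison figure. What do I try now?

I'd stop trying to get an oxygen slope from the undoped film at 340 °C and compare analyte slopes instead. The shape retraces, repeats on a second chip and ignores dwell time, while the doped sample largely clears the probe and gas supply.

The calibration assumes that oxygen changes only band bending, so work function and resistance should rise together. Undoped γ-WO3, at least when flame-made, can break that pattern even in dry gas. The cause is unproven, but oxygen adsorbing as molecules could shift the electron affinity with little effect on R. Reversible exchange of lattice oxygen may also be changing the doping.

I'd give it one more round, in this order:

- Run an analyte series on both films in dry air, such as acetone from sub-ppm levels to tens of ppm. With oxygen constant, the undoped film can still give a straight line. Fit each to ln(R/R_air) = Δφ/(mkT) if linear. An m near one is consistent with depletion control, though straightness alone doesn't prove constant affinity. The doped film needs this run too, since its analyte and oxygen slopes can differ.
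- Compare the two films by Raman or XRD. Si can stabilize ε-WO3, whereas undoped material is normally γ-WO3, so your control may differ in phase and grain size as well as doping.
- If you must have oxygen slopes, repeat at about 250 to 280 °C, after settling overnight in dry air. Lattice exchange is slower there, so recheck the dwell. The dip may disappear, but could persist if molecular adsorption causes it. If it works, rerun the doped sample and any analyte measurements at that temperature.

For the figure, put the analyte fits in one panel and both oxygen datasets in another, with oxygen levels labeled and separate symbols for the up and down sweeps. Fit the doped oxygen series and leave the undoped curve unfitted, including both chips, since any slope would depend on the points chosen. That the Si-doped film responds linearly and the undoped one doesn't is a useful comparison you can already defend.

If you need affinity changes for the undoped film, you'll need an independent measure of band bending, such as near-ambient-pressure XPS. Otherwise, report its work function and resistance changes directly.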